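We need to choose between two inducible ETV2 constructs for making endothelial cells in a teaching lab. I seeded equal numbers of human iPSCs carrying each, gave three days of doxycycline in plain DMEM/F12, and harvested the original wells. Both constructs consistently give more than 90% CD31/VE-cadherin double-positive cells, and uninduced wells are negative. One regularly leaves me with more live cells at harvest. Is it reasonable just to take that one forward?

Yes, take that one. Base medium and day 2 replating need testing when a factor scores poorly, because an unsuitable medium or an undisturbed culture can conceal its ability. Both of your constructs already convert nearly every cell, so there is no low score to explain. Multiply the double-positive fraction by live cells harvested, divide by cells seeded, and check that the advantage exceeds variation between runs. Then confirm your choice in a second line, and test acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.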